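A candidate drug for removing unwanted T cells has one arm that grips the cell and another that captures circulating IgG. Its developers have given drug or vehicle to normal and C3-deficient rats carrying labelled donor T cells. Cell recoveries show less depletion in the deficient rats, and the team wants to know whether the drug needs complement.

Define depletion as D = 1 − (treated recovery / mean matching vehicle recovery). Because the drug works through captured antibody, D depends on genotype, g, and the IgG pool, A.

The observed gap is therefore D(g₁, A₁) − D(g₂, A₂). Both inputs may differ, since lifelong immune deficiency can reshape antibodies. Matching totals does not make A₁ equal A₂, because subclasses differ in activity.

Supplying all rats, including vehicle controls, with ample polyclonal IgG from one batch before dosing approximates a shared pool, S. Now estimate D(g₁, S) − D(g₂, S). Rescue to normal depletion means C3 is dispensable under these conditions, while a remaining gap favours its involvement.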